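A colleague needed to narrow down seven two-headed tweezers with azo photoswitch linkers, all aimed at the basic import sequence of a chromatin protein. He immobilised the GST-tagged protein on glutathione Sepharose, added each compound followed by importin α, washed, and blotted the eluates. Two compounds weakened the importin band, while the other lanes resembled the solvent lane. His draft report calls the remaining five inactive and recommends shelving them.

The five should not be shelved on this evidence. Such tweezers can bind the resin, which may remove them from solution or hold importin on the beads. His two hits might just be the least adsorptive. He should incubate bait-free beads with importin and each compound. Lasting yellow colour or added importin retention invalidates the pull-down for that compound.

All seven then need comparing by fluorescence anisotropy. He should preincubate 50 nM Cy5-labelled import peptide with solvent or a shared soluble tweezer concentration, around 20 µM. Adding tweezer last could miss activity because tight complexes may resist displacement. Next he should titrate importin, keeping peptide, tweezer and timing constant.

The bound fraction is [S − √(S² − 4Fx)]/(2F), with total peptide F, total importin x and S = F + x + KD. Scaling this between free and saturated anisotropy gives the curve to fit. The largest reproducible KD increase over solvent identifies the lead. Unsaturated curves give uncertain values, so he should extend those titrations and report unresolved compounds as tied.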